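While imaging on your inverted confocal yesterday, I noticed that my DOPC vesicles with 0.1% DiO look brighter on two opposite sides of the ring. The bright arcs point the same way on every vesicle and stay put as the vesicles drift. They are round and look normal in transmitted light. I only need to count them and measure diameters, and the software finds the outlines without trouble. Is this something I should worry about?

No, this is a normal polarization effect, and you can carry on counting and measuring. DiO sits with its absorption dipole roughly parallel to the membrane, and the laser is linearly polarized. The two stretches of the ring that run along the polarization direction are therefore excited most strongly. That direction is set by the microscope, which is why the arcs line up on every vesicle, whereas real lipid domains would be oriented randomly and move around.

Since the software already finds the outlines, yesterday's images are fine to use. For the next session, a few habits will keep the numbers reliable:

1. Set the gain so that the dim sides stay above background without saturating the bright arcs, which keeps faint vesicles from being missed.
2. Measure each vesicle at its widest plane, because a section away from the equator underestimates the diameter. A short z-stack helps when sizes vary.
3. If drift becomes a nuisance, let sucrose-filled vesicles settle for about ten minutes in glucose of matching osmolarity on BSA-coated glass.

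Should you later need membrane intensities, average around the whole ring, or ask about a quarter-wave plate to make the excitation circularly polarized.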